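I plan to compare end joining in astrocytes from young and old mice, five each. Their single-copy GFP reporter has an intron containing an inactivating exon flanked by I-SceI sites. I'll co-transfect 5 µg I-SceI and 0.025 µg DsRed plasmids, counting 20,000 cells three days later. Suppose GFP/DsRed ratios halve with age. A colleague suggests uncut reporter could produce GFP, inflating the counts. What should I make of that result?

Uncut reporter could produce GFP if splicing occasionally skipped the inactivating exon. However, that exon is designed to be included efficiently, and rare skipped transcripts from a single gene copy would give faint fluorescence, unlike the sustained expression that follows its excision. Few uncut cells should cross a properly set gate.

Any such background would add to the counts, so it would not cancel in the age ratio. Its direction matters, though. If true scores were 1.0 and 0.5, adding 0.1 to each would change the ratio from 0.50 to 0.55, understating the decline. To create a halving from equal repair, leakage would have to supply at least half the young signal and largely disappear with age. That is implausible for this construct, and cells given DsRed without I-SceI would show the actual background directly.

The groups could also differ in transfection. Co-delivered DsRed corrects for most of this, and although its low dose marks only some recipients, the same plasmid mixture is used at both ages. To explain the result, old astrocytes would need to register as red about twice as readily for the same effective I-SceI delivery. Modest differences in growth or autofluorescence are unlikely to do that, particularly if DsRed frequencies and intensities are similar.

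The halving is therefore best read as roughly twofold less GFP-restoring end joining in the old astrocytes. Reporter leakage is an unlikely explanation, and a background shared by both ages would make the true decline slightly larger.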